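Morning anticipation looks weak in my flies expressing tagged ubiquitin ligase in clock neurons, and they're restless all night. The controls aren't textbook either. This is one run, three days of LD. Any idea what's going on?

With the controls off too, my first suspect is the run itself. Three days of LD includes recovery from loading and possibly adjustment to a new light schedule. Restless nights also raise the baseline, which can hide a normal morning ramp.

Check for light at night and excess warmth first. Indicator LEDs, a leaky door or a wrong timer can all increase night activity, as can temperatures approaching 29°C. Log light and temperature beside the monitors, and look for dry food, which makes hungry flies hyperactive. In the existing traces, improvement by day three suggests settling, simultaneous spikes across genotypes suggest a disturbance, and worsening suggests food.

Then repeat with about 32 males per genotype, aged 3 to 5 days, on fresh food at 25°C. Include both parental controls, mix genotypes across monitors, and record five or six days of LD, discarding the first two, followed by a week of DD. Score anticipation per fly as activity in the last three hours of night divided by that in the last six, where 0.5 means no ramp.

If the controls recover and your flies don't, the ligase may be affecting the clock or PDF output. A changed period or weak rhythms in DD would support that, and I'd then stain for PDF and PER. The restless nights could also be nonspecific, since with tim-Gal4, and possibly other drivers, even an unrelated protein can shift day/night activity while DD rhythms stay normal. Before blaming the ligase, check that your flies differ from the same driver expressing lacZ and luciferase. Untagged and catalytically dead versions at comparable levels would then test the tag and ligase activity.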